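Finding abundant GABA-related transcripts in sorted "dopamine neurons", a hasty reader would credit them all to dopamine cells. But the sorting label, Pitx3-eGFP, also marks other mouse midbrain neurons, which bring their own RNA. Whenever one tag defines a group, the traits of everything tagged are attributed to that group.

**Exercise**

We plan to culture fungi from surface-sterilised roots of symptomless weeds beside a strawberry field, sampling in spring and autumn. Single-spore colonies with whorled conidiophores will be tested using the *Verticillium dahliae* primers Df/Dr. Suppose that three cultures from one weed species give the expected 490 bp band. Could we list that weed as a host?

**Solution**

A lone identifier is being carried into a community where its exclusivity is untested, and unfamiliar members may respond to it. The PCR does the sorting here, and living in the weed is the trait that could be misattributed. We might blame a plant that harbours only some other fungus.

For these weeds that is a suspicion, but it has grounds. Df/Dr can produce an identical-looking band from the similar fungus *Gibellulopsis nigrescens*, as well as *V. isaacii* and some *V. longisporum*, by a mechanism still unknown. The three cultures are therefore presumptive. Sequence their ITS using ITS1/ITS4, and see where they fall in a tree of authenticated *Verticillium* species rooted on *Gibellulopsis*. Report recovery from the weed only if a culture groups with *V. dahliae* and a properly controlled A1f/A1r test excludes *V. longisporum*.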